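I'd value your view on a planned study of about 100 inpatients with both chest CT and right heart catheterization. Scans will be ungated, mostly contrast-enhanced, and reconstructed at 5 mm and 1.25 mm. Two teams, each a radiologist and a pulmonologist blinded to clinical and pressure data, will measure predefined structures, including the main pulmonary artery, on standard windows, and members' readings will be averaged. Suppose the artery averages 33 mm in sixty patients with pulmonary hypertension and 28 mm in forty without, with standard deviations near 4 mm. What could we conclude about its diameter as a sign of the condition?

If this study reached a wrong conclusion despite blinding, one place to look would be the choice of slice and vessel boundary, because averaging can conceal disagreement between readers. The main pulmonary artery, however, is a large structure with a clear landmark at its bifurcation, and contrast sharpens its edges. Reader differences are likely to be roughly 1 to 2 mm, with ungated motion and slice thickness adding errors of similar or smaller size. That scatter is already included in the 4 mm standard deviations. To create a 5 mm gap, errors would have to track pressure status, which is implausible on that scale for blinded readers, even if an enlarged heart sometimes offers a clue. Comparing the two teams will show the actual disagreement.

The step that blinding cannot address is patient selection. Inpatients who undergo catheterization are sicker than the general population, and those without pulmonary hypertension may still have heart or lung disease. This can shift the best threshold and the predictive values elsewhere, but it does not invalidate the comparison among such patients. Body size is also unlikely to explain the result, since realistic group imbalances would contribute roughly a millimetre or less.

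The supported conclusion is that a wider main pulmonary artery is a real, moderately useful sign of pulmonary hypertension in this population. The difference is 5 mm, with a 95% confidence interval of about 3.4 to 6.6 mm. Assuming roughly normal distributions, the area under the ROC curve is about 0.81. A cutoff near 30.5 mm would give about 73% sensitivity and specificity, while 29 mm would give about 84% sensitivity and 60% specificity. Enlargement should therefore raise suspicion, but the overlap is too great for diameter alone to confirm or exclude the condition.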